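Dear colleague,

Passing an early checkpoint says little about hurdles still ahead, so counting there flatters an experiment.

Plant geneticists can see apparently mended chromosomes in the first division of meiosis, only to find fragments in the second. The glue between sister chromatids probably conceals the breaks until it is released.

Stem-cell biologists can grow pancreatic progenitors bearing both standard identity markers and obtain hardly any insulin-producing cells. Those progenitors may also express intestinal genes, possibly through altered patterning. Both groups must score the last stage. Now consider your proposal.

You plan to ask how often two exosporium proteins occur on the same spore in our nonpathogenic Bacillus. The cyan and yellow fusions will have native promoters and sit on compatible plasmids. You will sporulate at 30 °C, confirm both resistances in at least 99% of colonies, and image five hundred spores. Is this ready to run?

Double resistance is your early checkpoint, equivalent to those mended-looking chromosomes and marked progenitors. Each fusion must still be produced, mature and attach. Assuming that they all do, you would read single-colored spores as natural subtypes and underestimate how often the proteins coexist.

Please change the strain first. High retention does not predict labeling, and two plasmids give a mixture of doubly labeled, singly labeled and dark spores. Uneven copy number might be responsible, but that is unproven. Integrate both fusions in tandem, in single copy at a neutral locus, with a terminator between them. Integrated fusions are dimmer, but typically label over 90% of spores. Pick your five hundred in brightfield, and score each color against an untagged control.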